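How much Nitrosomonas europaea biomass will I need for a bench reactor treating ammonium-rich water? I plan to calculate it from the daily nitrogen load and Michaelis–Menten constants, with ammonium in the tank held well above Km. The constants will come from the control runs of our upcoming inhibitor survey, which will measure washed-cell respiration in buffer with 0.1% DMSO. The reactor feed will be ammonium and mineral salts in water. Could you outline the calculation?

Size the reactor from kinetics measured without DMSO, unless your survey controls prove equivalent. That solvent dose lowers this bacterium's apparent Vmax and Km by about a third, with no loss of fit quality.

The required biomass is X = L(Km + S)/(Vmax·S), where L is the nitrogen removal rate you need, S is the tank's ammonium concentration, and Vmax is converted to nitrogen oxidized per unit biomass per unit time. At high S, this approaches L/Vmax, so the two errors do not cancel. A Vmax one-third too low makes X about half again too large.

Do not just scale the answer, as the solvent effect differs among labs. Turn your allowable sizing error into limits for each constant. Split independent cultures, run ammonium curves to saturation with and without DMSO at the reactor's pH and temperature, and check each constant's change, with its confidence interval, against those limits.

Leave the DMSO controls in place for scoring inhibitors. Unless both constants pass, calculate X from the solvent-free fit.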